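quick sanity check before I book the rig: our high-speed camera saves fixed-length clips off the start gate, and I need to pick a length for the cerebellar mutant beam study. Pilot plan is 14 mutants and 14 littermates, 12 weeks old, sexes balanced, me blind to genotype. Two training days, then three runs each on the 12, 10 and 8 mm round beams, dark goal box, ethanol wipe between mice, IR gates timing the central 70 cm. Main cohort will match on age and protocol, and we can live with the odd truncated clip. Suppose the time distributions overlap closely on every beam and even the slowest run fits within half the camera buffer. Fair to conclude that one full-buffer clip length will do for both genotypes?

We can test this by following a mouse along the beam. It is set down, perhaps hesitates, breaks the start gate, and heads for the dark box, possibly slipping or freezing on the way. Hesitation before the gate uses no recording time. Any pause after it counts towards both the gate time and the clip, so the pilot measures the interval we need to film across the central 70 cm.

Might a mutant in the main study be in a different state from one in the pilot? Cerebellar deficits can progress, and practice or fatigue can change crossing speed, but age and protocol will match. The pilot already includes the same training, the narrowest beam, the late runs and any lingering ethanol smell. Their effects on duration are therefore built into the times we see.

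Close overlap might seem surprising for a cerebellar mutant, since a mouse can slip often and still cross quickly. That would matter if we were claiming normal coordination, but we are only choosing a recording length. Likewise, a mouse that falls ends its crossing early, which places no extra demand on the buffer.

That leaves the rare, very slow run. We have 28 mice doing nine runs each, or 252 crossings, although runs from one mouse are related, and 14 mutants could miss an unusually hesitant animal. Even so, that animal would need to take more than twice as long as our slowest pilot run to overrun the clip. An occasional long freeze might do it, and that is a loss you have already said you can accept.

I would book the rig and go ahead as planned. Given those pilot results, the risk of more than occasional truncation is low, and I am confident that one full-buffer clip length will serve both genotypes.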